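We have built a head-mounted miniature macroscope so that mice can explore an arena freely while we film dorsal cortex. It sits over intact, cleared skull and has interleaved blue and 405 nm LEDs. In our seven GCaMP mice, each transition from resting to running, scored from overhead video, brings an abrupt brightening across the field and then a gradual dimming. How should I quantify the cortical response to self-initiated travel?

Start by mounting the same device on mice that express GFP in the same cells. Your light still crosses skull and blood, just as it does on a benchtop rig. Changing blood absorption at running onset can brighten GFP abruptly and then dim it, so simply averaging your traces could count that as calcium. The second LED is no guarantee, because 405 nm light is absorbed and penetrates differently.

1. Match the clearing, illumination and arena, and select bouts with comparable tracked speeds.
2. Apply one pipeline to both cohorts, including correction, and express each region as (F − F0)/F0, using resting fluorescence for F0.
3. Look for early and late deflections in corrected GFP. Evidence on this correction is limited, and flat traces would justify it for your device.
4. Report GCaMP minus GFP as an approximate response, bootstrapping animals and then bouts. Call it calcium only where it clearly exceeds the control.

If your mount can sit on a glass window, that should eliminate most of the abrupt artifact. You would still need the GFP cohort for the gradual dimming.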